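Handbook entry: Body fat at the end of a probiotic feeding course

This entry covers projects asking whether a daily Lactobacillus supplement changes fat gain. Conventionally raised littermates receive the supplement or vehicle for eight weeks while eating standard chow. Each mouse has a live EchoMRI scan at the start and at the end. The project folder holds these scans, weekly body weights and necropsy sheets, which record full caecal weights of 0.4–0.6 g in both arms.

Use the scanner's fat mass as the main outcome.

1. Read the necropsy sheets first. Scans mislead when a greatly enlarged caecum, such as the roughly 3 g organ of a germ-free mouse, is partly scored as fat. Such comparisons need blinded depot dissection. These arms have matching, normal caeca, so the standard analysis applies.
2. Check the calibration log for both sessions, because instrument drift could resemble a change in fat.
3. Confirm that the arms were scanned in mixed order at similar hours, so that recent feeding does not favour either one.
4. Plot each animal's starting and final values, since this exposes swapped identities and typing errors.
5. Fit final fat = intercept + treatment effect + slope × starting fat. Including the baseline accounts for differences that existed before dosing. Add cage as a random effect, because cage mates are not independent.
6. Report the treatment effect in grams with its confidence interval. It can be read directly as a difference in body fat.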